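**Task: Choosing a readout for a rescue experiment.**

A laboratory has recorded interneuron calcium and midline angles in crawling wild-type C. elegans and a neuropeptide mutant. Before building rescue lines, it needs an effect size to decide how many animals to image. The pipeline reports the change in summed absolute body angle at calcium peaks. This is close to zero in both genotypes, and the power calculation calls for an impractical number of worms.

**Possible cause:** The readout merges two opposing quantities. Undulation tends to fall as turning rises, so a genotype that switches between them can score like one that does nothing. Side-specific and phase-based scores may be equally blind.

**Remedy:** Separate the modes before estimating sample size.

1. Derive eigenworms by principal component analysis of wild-type postures spanning travel and turns. Apply the same set to every strain.
2. Rebuild each frame from the first two eigenworms to obtain undulation. Subtract this from the measured angles to obtain turning.
3. Sum absolute values along the body for each mode.
4. Average each amplitude around peaks during forward crawling, beginning with windows of one to two seconds.
5. Recalculate power from the genotype differences and the variation between animals.

**Checks:** Confirm that reconstructed undulation forms travelling waves, especially if the mutant's gait is very abnormal. Review high-turning frames for tracking faults, and run time-shift and calcium-insensitive fluorophore controls.

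**If the problem persists:** A level total does not prove cancellation. If neither mode distinguishes the genotypes, choose another phenotype to rescue.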